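A phosphorylation blot is meant to show whether a ligand switches on its receptor. For TIE2, in cells lining blood vessels, it can miss activation restricted to cell contacts, probably because inactive receptor elsewhere dominates. Extra doses may not help, whereas imaging the contacts can.

In general, repeating a blended measurement does not unblend it.

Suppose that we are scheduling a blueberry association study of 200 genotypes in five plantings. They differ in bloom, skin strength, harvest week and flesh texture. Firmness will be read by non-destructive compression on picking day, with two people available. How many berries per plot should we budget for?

Each reading spans two tissues, so an effect in either may be diluted. Skin, like the cell contacts, is a small share of the whole. More berries would reduce noise, but a skin locus could still look negligible. In strawberry, compression can lose genetic signal that hand scores capture, perhaps in this way. Blueberry needs its own check before numbers are fixed.

1. Budget provisionally for three berries per plot, a figure borrowed from strawberry.
2. Train both assessors together on separate nine-point skin and flesh scales.
3. Compress each berry, then score it, noting date and assessor.
4. Compare adjusted traits for heritability and held-out prediction, and set final replication from their variances.
5. Keep both scores primary unless compression matches them on both criteria.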